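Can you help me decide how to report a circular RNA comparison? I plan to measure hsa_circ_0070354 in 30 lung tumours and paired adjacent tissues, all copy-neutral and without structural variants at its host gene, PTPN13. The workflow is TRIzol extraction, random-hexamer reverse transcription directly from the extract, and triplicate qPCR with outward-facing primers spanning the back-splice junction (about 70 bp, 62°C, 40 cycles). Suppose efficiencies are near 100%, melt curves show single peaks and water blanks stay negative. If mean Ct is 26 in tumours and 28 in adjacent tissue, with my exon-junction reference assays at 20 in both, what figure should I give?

Your workflow has no DNase step, so some genomic DNA will probably reach the qPCR. What matters is whether these primers can amplify it. On a normally arranged PTPN13 gene they point away from each other, and the back-splice junction does not exist in the DNA. A short genomic product would require something like a tandem duplication or rearrangement bringing those sequences together, and your samples have no structural variants or copy changes there. The single melt peaks are consistent with one specific product, and the exon-junction reference assays are also designed to ignore genomic DNA. Carryover is therefore not a credible explanation for the two-cycle difference.

The usual calculation applies. ΔCt is 26 − 20 = 6 in tumours and 28 − 20 = 8 in adjacent tissue, so ΔΔCt is −2. With efficiencies near 100%, that is a fourfold increase.

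Average the technical triplicates, calculate ΔΔCt for each patient, and run the paired test and 95% confidence interval on that scale, with n = 30. Convert the interval limits to fold changes using 2^(−ΔΔCt). You can then write: "Reference-normalised hsa_circ_0070354 expression was about fourfold higher in lung tumours than in paired adjacent tissue (geometric mean fold change 4.0; mean ΔΔCt −2.0; 30 pairs)," followed by your interval and P value.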